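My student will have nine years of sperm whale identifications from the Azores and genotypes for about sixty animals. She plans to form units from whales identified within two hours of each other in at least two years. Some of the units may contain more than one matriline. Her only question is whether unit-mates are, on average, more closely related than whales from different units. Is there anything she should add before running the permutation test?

Her plan is adequate. The rule can lump together whales that are often seen separately, because time apart never enters it. That matters when someone wants to describe divisions inside a unit, date a merger, or relate kinship to association between units. She is asking only about the average relatedness of unit-mates against other whales, and for that purpose even a subdivided unit can stay whole. Have her build the units as proposed, calculate the difference in mean relatedness, and test it by permuting unit membership.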